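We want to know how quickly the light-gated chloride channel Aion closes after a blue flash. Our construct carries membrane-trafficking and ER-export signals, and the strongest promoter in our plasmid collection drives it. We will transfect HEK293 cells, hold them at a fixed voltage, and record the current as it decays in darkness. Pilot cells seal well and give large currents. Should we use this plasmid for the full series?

Start from what produces the signal. With N channels at the surface, each of conductance g, the current is I = N × g × p × (V − E), where p is the open fraction, V the holding voltage and E the reversal potential. After the flash, p falls roughly as exp(−t/τ). Dividing by the initial photocurrent cancels N, leaving I(t)/I(0) ≈ exp(−t/τ). More channels therefore improve the signal without changing the decay being estimated.

A large N becomes a concern when neurons must work normally before and after silencing. Trafficking signals already increase surface delivery, so strong expression on top of them can disturb behaviour before illumination. That calls for a weaker vector.

These are voltage-clamped HEK293 cells, and the quantity wanted belongs to the channel. There is no circuit whose normal function must be preserved, so keep the strong plasmid. Monitor series resistance, subtract the dark holding current, exclude stray light, and fit each cell separately. Expect τ near 15 minutes, which requires long, stable recordings.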